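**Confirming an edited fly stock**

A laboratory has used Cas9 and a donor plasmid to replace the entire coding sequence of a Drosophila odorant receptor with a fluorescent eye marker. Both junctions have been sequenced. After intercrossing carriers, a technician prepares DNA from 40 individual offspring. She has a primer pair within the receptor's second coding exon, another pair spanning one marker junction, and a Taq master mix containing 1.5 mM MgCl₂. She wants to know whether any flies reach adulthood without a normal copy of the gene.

The deciding detail is that both receptor primers bind within sequence that the edit has removed. The replacement allele offers them no target, so conventional presence-or-absence PCR answers the question.

More care is needed when an allele differs from wild type by just a few bases under a primer. Taq can extend the imperfectly paired primer at 1.5 mM MgCl₂, producing a wild-type band from an animal with two mutant copies. In that setting, one tests both hotter annealing and reduced magnesium, usually around 0.8–1.0 mM. Experience is mixed on whether temperature alone will do, and anyone typing such alleles should check on known mutants. Here there is no mismatched site to reject, and cutting magnesium would only risk losing real bands.

The standard procedure is as follows.

1. Assemble controls consisting of a wild-type fly, a known carrier and water.
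2. Set up two reactions for each sample, one with the receptor primers and one with the junction primers. Use the master mix as supplied and similar amounts of DNA.
3. Denature at 95 °C for 2 minutes. Run 30–35 cycles of 95 °C for 15 seconds, annealing a few degrees below the primer Tm for 30 seconds, and 72 °C for 1 minute per kilobase.
4. Separate the products on agarose beside a size ladder.
5. Read the controls first. Wild type should give only the receptor band, the carrier both bands, and water neither.
6. Score flies with both bands as heterozygous, those with only the receptor band as wild type, and those with only the junction band as homozygous replacements.
7. Repeat any sample with neither band, since it has not been shown to contain amplifiable DNA. Repeat the apparent homozygotes as well, to exclude a failed tube.

Adults that reproducibly give the junction band alone show that flies can survive without the gene.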